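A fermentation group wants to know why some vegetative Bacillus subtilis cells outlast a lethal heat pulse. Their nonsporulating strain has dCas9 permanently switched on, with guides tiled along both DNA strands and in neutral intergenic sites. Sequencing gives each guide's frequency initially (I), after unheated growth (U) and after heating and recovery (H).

Let growth cost be roughly repression multiplied by dosage sensitivity. Template-strand guides supply little repression, so tolerant genes show nothing. For ribosomal genes, sensitivity is high: coding-strand guides eliminate their carriers, whereas template-strand guides yield viable, slower cells. Keeping only strong guides thus discards the informative mutants.

It follows that template-strand guides need their own analysis as partial loss-of-function alleles. Plot log2(H/U) against log2(U/I), highlighting ribosomal genes. Relative to intergenic controls, expect that class to combine modest cost with heat enrichment. Protection is extrapolated from antibiotics, so measure it by plating survivors.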